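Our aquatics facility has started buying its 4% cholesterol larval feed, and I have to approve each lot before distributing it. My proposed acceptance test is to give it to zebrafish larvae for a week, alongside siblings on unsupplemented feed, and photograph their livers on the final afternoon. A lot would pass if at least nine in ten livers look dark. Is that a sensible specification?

You could reject good feed that way, because roughly a third of responding larvae may still look clear soon after eating. Write a 48-hour fast into the specification: after the final meal, move both groups into food-free water and take the photographs two days later. Don't shorten this to 24 hours, which recovers few of the missed fish. Count the test as valid only if the fasted controls have clear livers. Support for the exact interval is limited, so track individuals on a trusted lot at 0, 24 and 48 hours before fixing your pass mark.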